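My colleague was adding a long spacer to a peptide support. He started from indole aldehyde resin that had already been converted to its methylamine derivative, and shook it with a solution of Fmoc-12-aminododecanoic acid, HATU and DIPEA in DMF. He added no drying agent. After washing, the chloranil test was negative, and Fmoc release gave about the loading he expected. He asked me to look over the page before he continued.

The spacer carries an Fmoc group and joins the resin through its carboxyl, which makes this an ordinary amide coupling. Drying agents become important when a poorly soluble, unprotected ω-amino acid must condense with the resin's aldehyde. That job is done in 3:2 acetic acid/methanol, with abundant 3 Å sieves in place of orthoformate, and the sieves come out before reduction. Here the building block dissolves and no imine has to form. Acetic acid would only compete in the coupling. His conditions and reading are sound, and he should deprotect and carry on.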